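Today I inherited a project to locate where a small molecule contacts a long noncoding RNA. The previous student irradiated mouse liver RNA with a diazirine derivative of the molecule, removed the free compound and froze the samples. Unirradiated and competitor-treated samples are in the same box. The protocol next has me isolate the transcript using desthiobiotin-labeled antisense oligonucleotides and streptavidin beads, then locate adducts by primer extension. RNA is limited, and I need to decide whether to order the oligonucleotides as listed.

I should order the labeled oligonucleotides and capture every sample identically, as written.

I did pause at seeing desthiobiotin and a diazirine in one protocol. When both sit on the same probe during irradiation, weak contacts from the tag or linker can be locked onto bystander RNAs and obscure the target. That would call for an alkyne probe, tagging afterwards and a ligand-free comparison.

In these tubes, however, the photochemistry is over and the free compound is gone. Desthiobiotin first arrives on the oligonucleotides, so it cannot have influenced where the crosslinks formed. Capture depends on base pairing. Adding a click reaction would only waste RNA.

I will denature, hybridize, collect on beads, wash and elute, then check recovery of my transcript and an unrelated one by RT-qPCR. After primer extension, I will normalize each stop to the total signal in its lane. Reproducible stops that depend on irradiation and weaken with competitor will be my candidate contact sites. I will disregard those that are equally strong in the unirradiated sample.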